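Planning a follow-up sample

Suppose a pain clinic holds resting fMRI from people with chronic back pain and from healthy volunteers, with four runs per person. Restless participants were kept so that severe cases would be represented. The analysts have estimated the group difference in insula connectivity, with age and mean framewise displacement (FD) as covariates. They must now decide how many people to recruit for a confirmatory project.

Required enrollment scales with the inverse square of the standardized effect, so halving the effect quadruples the sample. This estimate may still contain motion, because occasional painful shifts and continuous fidgeting can yield identical mean FD. Revise it first.

1. For each FD trace, calculate the mean, median, standard deviation, skewness, log maximum, and gamma shape and log scale.
2. Add the wavelet variance fraction at 0.01–0.08 Hz, the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz, and the three Hurst persistence estimates from MATLAB's wfbmesti.
3. Average over runs, standardize across people, and extract about five principal components.
4. Regress these out of connectivity. Test whether the features predict the residuals, using partial least squares with permutations, and add components until they do not.
5. Re-estimate the group effect with those components as covariates.

For 80% power at a two-sided 5% level, each group needs roughly 16/d² people, where d is the standardized difference. Calculate this under both adjustments and budget for the larger sample. The direction of any bias is unknown, and adjustment can also remove real pain-related variance.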